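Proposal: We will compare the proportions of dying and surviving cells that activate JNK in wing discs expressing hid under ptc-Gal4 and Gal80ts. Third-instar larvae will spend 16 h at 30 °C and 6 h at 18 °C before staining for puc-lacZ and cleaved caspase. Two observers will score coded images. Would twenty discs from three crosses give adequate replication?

Review: Before choosing a number, notice that one of your groups is defined by being badly injured, yet must produce and retain a protein to score positive. Failing cells often lose such labels, and so go uncounted. In zebrafish larvae overproducing UHRF1 in the liver, a standard liver stain disappears while the organ remains, probably because its cells lose their specialised functions.

Your caspase-positive cells are similarly placed. They lose puc-lacZ as apoptosis advances, probably as a result of dying. You would conclude that only survivors activate JNK, and more discs would merely narrow the error bars around that mistake.

Which cells appear to respond depends on the schedule, so replace the 16 h pulse with 6 h at 30 °C, followed by 6 h at 18 °C. This may kill less, but it labels dying and surviving cells alike. Keep the recovery, since the reporter has barely risen when a short pulse ends. These timings rest on qualitative imaging, so pilot them against shifted discs lacking hid, and calculate replication from the variation in that pilot.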